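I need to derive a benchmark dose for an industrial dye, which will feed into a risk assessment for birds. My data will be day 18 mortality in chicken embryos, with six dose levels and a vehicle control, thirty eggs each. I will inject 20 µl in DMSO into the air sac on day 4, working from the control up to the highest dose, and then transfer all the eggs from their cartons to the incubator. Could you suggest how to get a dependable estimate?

Change the dosing routine before you think about curve fitting. Eggs in cartons stand upright, and even a few minutes of that after air sac DMSO increases deaths among early chick embryos. Your controls would wait longest and your top dose least. The extra background deaths could flatten the curve and make the dye seem safer than it is, and a model could not separate dose from waiting time.

Incubate the eggs horizontally, with turning, from the outset. On day 4, have melted paraffin and a horizontal rack beside you. Lift one egg, put the dose on the inner shell membrane, seal it and lay it flat at once. Finish that egg before starting another, mix the dose order using separate syringes, and continue incubating horizontally with turning.

Expect about nine in ten healthy controls to survive. That is what routine use delivers, rather than a measured improvement over standing, so it gives you no correction factor for delayed eggs. Fit your benchmark model, with a background mortality term, to a run in which every egg went straight onto its side.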